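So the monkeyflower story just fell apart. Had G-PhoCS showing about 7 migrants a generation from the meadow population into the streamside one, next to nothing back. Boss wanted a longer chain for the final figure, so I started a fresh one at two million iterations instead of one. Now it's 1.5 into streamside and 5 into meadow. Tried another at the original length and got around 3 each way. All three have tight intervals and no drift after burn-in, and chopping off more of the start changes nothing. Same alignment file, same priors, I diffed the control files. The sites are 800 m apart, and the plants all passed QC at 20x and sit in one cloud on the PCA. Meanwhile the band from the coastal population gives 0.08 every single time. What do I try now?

I would stop lengthening chains. Above roughly one migrant per generation, G-PhoCS estimates can change in both size and direction between runs. At 800 m apart and in one PCA cloud, meadow and streamside are probably close to one interbreeding population, so the data say little about direction. Each chain likely sticks at a different spot on a likelihood ridge, giving misleadingly tight intervals. The coastal 0.08 is well below that range, and its stability suggests the setup is fine.

To confirm, plot the two migration rates against each other for all three chains and compare their log likelihoods. Separate clumps with similar likelihoods support a ridge. Check FST against shuffled site labels too.

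If FST is near zero, merge the two and run three or four seeds, keeping the coastal band, and check that its estimate is still repeatable. If it is clearly above zero, compare symmetric and asymmetric models in dadi or moments, claiming direction only if it survives bootstrapping and you can distinguish one-way from symmetric flow in matched simulations. Otherwise, direction needs field evidence such as seed parentage.

Show your boss the three chains overlaid, and keep them separate in the figure, without averaging them or favouring the longest. The defensible story is that meadow and streamside are highly connected (Nm > 1), with the exact rate and direction unresolved and a little coastal input.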